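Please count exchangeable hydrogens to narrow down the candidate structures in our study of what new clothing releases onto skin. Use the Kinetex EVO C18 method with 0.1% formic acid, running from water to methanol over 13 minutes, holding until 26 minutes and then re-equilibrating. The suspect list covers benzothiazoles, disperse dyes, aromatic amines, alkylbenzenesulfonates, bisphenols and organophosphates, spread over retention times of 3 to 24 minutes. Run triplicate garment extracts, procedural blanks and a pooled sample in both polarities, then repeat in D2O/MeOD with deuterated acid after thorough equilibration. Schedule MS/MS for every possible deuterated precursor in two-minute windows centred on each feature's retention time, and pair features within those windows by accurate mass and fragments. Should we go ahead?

Pairing the runs assumes that each compound elutes within a minute of its original time after I replace the solvents. Yet the swap changes more than the analyte's mass. It also alters acidity, ionization equilibria and solvent strength slightly. For neutral compounds eluting during the gradient, I expect small shifts, because the rising methanol fraction pushes them off at nearly the same point.

My features extend to 24 minutes, however, and the gradient ends at 13. Anything eluting well into the hold has no rising solvent strength to limit its drift, so a change of just five to ten percent could take it outside the window. The alkylbenzenesulfonates concern me most, since the EVO surface can carry some positive charge in formic acid, making their retention sensitive to the eluent's acidity. Amines near their pKa could move too. I am unsure of the size of these shifts, but thorough equilibration will not remove them. Scheduling every deuterated mass would not help if the peak arrived after its window closed, and I might lose a whole class or pair a feature with a neighbouring isomer.

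Back-exchange seems a smaller threat, as the deuterated mobile phase greatly exceeds the injection volume and OH and NH hydrogens generally exchange quickly. The charge-carrying deuteron is predictable bookkeeping, and the procedural blanks and triplicates cover contamination and repeatability.

I will go ahead, but only write the MS/MS schedule after running the pooled sample in full scan under deuterated conditions in both polarities. I will locate each feature's possible deuterated masses across the whole chromatogram, following the elution order of homologues and isomers, and lengthen the hold if late peaks have run off the end. Both acquisition and pairing will then use windows centred on those observed times, at the cost of a couple of extra injections.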